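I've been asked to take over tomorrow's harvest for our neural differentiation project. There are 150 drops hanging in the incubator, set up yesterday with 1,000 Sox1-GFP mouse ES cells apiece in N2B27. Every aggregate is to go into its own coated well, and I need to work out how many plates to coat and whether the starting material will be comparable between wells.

I can't assume 150 matching aggregates. That would be reasonable with serum and LIF, but N2B27 drops tend to produce several of different sizes, so two 96-well plates could fall well short. The number is poorly documented, which means I have to look. I'll photograph ten undisturbed drops before harvest, count every aggregate, including the little ones, and average. Wells needed will be 150 × that average × the fraction I recover. I'll coat spare plates tonight and record each starting diameter, since equal seeding won't make these aggregates equal.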